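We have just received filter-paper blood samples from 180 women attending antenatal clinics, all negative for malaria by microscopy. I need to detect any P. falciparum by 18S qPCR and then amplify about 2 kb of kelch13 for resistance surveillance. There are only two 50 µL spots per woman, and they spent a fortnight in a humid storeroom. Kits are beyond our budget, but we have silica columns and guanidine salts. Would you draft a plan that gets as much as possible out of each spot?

With so little material, the main thing is to keep lysis to one or two hours. A longer soak sounds like a way to get more, and for human DNA it is. However, leaving spots overnight in guanidine thiocyanate at 65 °C can lose nearly all the detectable parasite DNA from a light infection. Your host control would look healthy and you would have spent the spot.

**Make the buffer.** You need guanidine thiocyanate at 3 M, isopropanol at 16.7%, Triton X-100 at 2%, EDTA at 10 mM, mercaptoethanol at 0.5% and Tris at 5 mM. Adjust the pH to 6.0–6.5. Leave the hydrochloride salt on the shelf and never omit the alcohol, as either change can abolish detection.

**Screen the first spot.** Shake it in buffer for an hour at 65 °C, then load the column, wash and elute without a break. Only wet as many spots as you can finish that day. RNA comes through too, so reverse transcription can bring 18S up about six cycles earlier.

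**Use the second spot for kelch13.** For women who test positive, repeat the extraction with two hours of lysis, which favours the long product. Expect some failures at a few hundred parasites/mL.

**Control each run.** Process a blank and a spot containing 2,000 parasites/mL. Without reverse transcription, 18S should fall near Ct 29–30 and actin near 27–28, although your own eluates must set the benchmark. A failed positive puts all accompanying negatives in doubt.

**Try changes on control spots first.** Use a minimum of three low-density spots per condition and duplicate PCRs, with short lysis as the reference. Calculate parasite recovery as 2^(reference Ct − new Ct), provided amplification is efficient, and then verify that kelch13 still amplifies.

This guidance rests on laboratory-made spots from one group, so validate it on known positive clinical cards. We do not know why the loss happens or how soon it begins.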